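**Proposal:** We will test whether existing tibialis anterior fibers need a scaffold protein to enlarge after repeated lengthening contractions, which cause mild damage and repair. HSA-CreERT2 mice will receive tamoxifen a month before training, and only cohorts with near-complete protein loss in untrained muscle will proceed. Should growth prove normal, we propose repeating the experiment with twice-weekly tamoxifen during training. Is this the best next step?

**Review:** Weak initial deletion would be the obvious suspect, but your entry criterion excludes it.

My concern is that the fallback applies an identity marker to tissue in a new state, where additional populations may express it and be mistaken for the target. The dopamine neuron reporter Pitx3-eGFP likewise marks other neurons, whose transcripts then distort the pooled profile. Here, repair generates differentiating satellite cell progeny that express HSA, so a newly emerging "fiber" phenotype might be theirs.

In overloaded plantaris, continued dosing appears to delete in such cells, probably before fusion. Results elsewhere are mixed, and extension to your model is a suspicion, but assume specificity only during quiescence. Retain the original schedule and first measure fiber re-expression by in situ hybridization. If it is substantial, call the negative result inconclusive. Then add continuous dosing as a separate fiber-plus-progenitor group, testing sorted differentiating cells from both schedules for recombination.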